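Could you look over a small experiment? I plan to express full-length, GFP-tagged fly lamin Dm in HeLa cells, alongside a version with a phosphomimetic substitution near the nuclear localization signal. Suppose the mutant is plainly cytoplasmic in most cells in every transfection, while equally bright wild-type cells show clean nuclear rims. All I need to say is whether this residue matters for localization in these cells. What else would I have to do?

You would only need to document that difference properly.

Extra constructs become necessary when a lamin mutant looks normal or nearly so. A working farnesylation motif, the C-terminal CaaX, conceals much of the localization defect of at least one fly lamin phosphomimetic in human cells. Before calling a residue unimportant, you would therefore compare wild type and mutant with the motif both working and disabled.

In the case you describe, though, the full-length mutant already differs clearly from wild type. Masking could only make the effect look smaller than it is, so removing it would not change your answer.

Transfect your two constructs side by side and score about 200 cells for each at 24 and 48 h. Count a cell as nuclear or cytoplasmic if that compartment holds at least 75% of the signal, and otherwise as mixed. Keep comparing cells of similar brightness, especially on the second day, when strong expressers may have been lost. If the difference is as you suppose, report from the intact protein that the residue matters, and do no further cloning.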